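A method that identifies something by one signature will overlook any variety without it. In X-ray scattering, peptide β-sheets are recognised by a peak at 4.8 Å. Some sheet-containing fibrils lack that peak, possibly because they pack obliquely, and can be declared free of sheets. Infrared spectroscopy, which responds to a different property, still detects them.

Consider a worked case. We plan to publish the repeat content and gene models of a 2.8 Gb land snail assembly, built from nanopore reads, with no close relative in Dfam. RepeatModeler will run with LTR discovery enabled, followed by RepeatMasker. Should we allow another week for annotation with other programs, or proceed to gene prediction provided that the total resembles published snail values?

Here a mixed category is measured through a narrow set of signatures, and members without them add nothing to the sum. A library match or a short repeating unit serves as the scattering peak. Long satellites, like the unusual fibrils, may offer neither. The total would then run low and leave arrays exposed to the gene predictor. Published values obtained the same way could share the error.

Take the week. RepeatModeler with RepeatMasker can miss most tandem repeats, so add a search for periodicity itself. Hardmask interspersed elements in a copy to avoid recounting them, then run Tandem Repeats Finder with a maximum period of 500. Try 2000 on one chromosome, and keep it if coverage grows appreciably. Calculate repeat content from the union of tandem and RepeatMasker intervals, and apply that union to the original with `bedtools maskfasta -soft`. Finally, obtain a second class breakdown from HiTE and publish ranges, because similar interspersed totals can conceal quite different LINE estimates.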